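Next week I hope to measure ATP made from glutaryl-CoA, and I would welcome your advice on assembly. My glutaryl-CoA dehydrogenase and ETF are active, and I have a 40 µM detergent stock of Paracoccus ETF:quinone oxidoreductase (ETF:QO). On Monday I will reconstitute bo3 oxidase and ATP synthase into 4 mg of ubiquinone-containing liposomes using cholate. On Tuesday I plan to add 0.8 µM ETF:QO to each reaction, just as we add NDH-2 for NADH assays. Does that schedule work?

Move ETF:QO to Monday, before cholate removal. Add 200 µg ATP synthase, 35 µg bo3 oxidase and then 120 µg ETF:QO to the liposomes in 0.5% cholate. Incubate for 15 minutes at 4 °C, desalt cold and pellet. Tuesday's addition would support respiration but risks losing your ATP, probably through proton leak, even though NDH-2 is tolerated. Trouble can begin near 0.5 µM, depending on the preparation. Verify that NADH drives similar ATP synthesis with and without incorporated ETF:QO, then use 5 mM glutaryl-CoA and score only gramicidin-sensitive ATP.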